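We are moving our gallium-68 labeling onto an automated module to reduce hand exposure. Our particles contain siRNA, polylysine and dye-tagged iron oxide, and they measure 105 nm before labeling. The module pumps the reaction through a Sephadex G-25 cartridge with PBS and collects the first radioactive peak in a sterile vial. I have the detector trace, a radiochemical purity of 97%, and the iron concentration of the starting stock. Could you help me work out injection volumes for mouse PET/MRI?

Add a sterile 0.22 µm PVDF filter after the cartridge, and base every injection on the liquid that has passed through it. Moving charge-assembled particles over resin into PBS can create aggregates around a micron across. These may be trapped in the lungs, yet your detector and purity assay count them as good product.

1. Run the whole program with nonradioactive gallium. Take light-scattering readings after the reaction, the cartridge and the filter. The final sample should have one population and a polydispersity index under about 0.3.
2. If the main peak is already approaching 200 nm after labeling, the filter is unsuitable. Try the smallest chelator loading that still labels well.
3. Compare particle fluorescence before and after the membrane. Allow for a loss of roughly 20%. A prominent large-particle peak need not mean a heavy loss, because scattering exaggerates big objects.
4. Load filtrate on agarose with and without heparin. Only the heparin lane should contain free siRNA.
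5. For production, equilibrate the cartridge with PBS as its manufacturer specifies. Collect the window where activity and fluorescence overlap most strongly, filter it, and check purity by thin-layer chromatography.
6. Measure the filtrate's MBq/mL, and read its concentration from a fluorescence curve made with your own particles of known iron content. The stock value will mislead you, since dilution and losses can weaken the product as much as twentyfold or so.
7. Calculate volume in mL as iron dose in mg/kg × body mass in kg ÷ filtrate iron in mg/mL. Confirm that it is permitted and supplies enough iron for MRI and enough activity after decay.

Experience with this fix is limited to one particle family on gravity columns, and the imaging benefit is inferred from size. Your nonradioactive run will show how well it transfers to the module.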